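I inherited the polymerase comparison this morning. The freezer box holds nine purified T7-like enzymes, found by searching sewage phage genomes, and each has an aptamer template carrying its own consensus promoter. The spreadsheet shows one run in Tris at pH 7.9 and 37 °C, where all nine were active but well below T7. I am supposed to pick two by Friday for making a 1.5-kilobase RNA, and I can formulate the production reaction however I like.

What catches my eye is that every number comes from pH 7.9, which suits T7. Its relatives can have a narrow optimum around 6.5 and look roughly two to six times weaker in its buffer. Sorting this spreadsheet might eliminate my best enzyme, and going down only to 7.0 could still hide most of the improvement. There is too little evidence to say how often this happens, so I need to measure it.

I will rerun all nine and T7 at 37 °C in 40 mM MES at 6.5 and HEPES at 7.5. Tris will not hold the lower value. I will check pH in the warm mix, with NTPs and magnesium already added. Anything still weak gets half-unit steps from 6 to 9 before I abandon it.

The aptamer responds to pH too, so samples go into the same neutral dye buffer for reading. After subtracting blanks, I will divide each enzyme's best signal by T7's best. My final picks will rest on purified mass times full-length fraction for the 1.5-kilobase transcript.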